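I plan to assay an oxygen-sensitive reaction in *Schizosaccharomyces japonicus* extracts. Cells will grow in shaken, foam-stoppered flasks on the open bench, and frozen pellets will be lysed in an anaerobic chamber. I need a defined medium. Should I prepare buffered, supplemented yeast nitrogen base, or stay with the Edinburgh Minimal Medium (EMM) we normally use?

Best answer: Mention of a chamber raises the question of whether a trusted recipe will hold under changed conditions. That matters when cells must multiply under those conditions, since they may exhaust their reserves and stop. This yeast can grow without oxygen or added sterols at close to aerobic speed in EMM at 37 °C, but reports conflict for reasons unknown. If you ever culture it anaerobically, test EMM locally after an anaerobic preculture.

Your cells, however, do all their growing in air, which passes freely through foam stoppers. Only frozen pellets enter the chamber, so anaerobic growth is never required. Aerobic work needs no change of medium. Stay with EMM, and harvest at your usual density.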